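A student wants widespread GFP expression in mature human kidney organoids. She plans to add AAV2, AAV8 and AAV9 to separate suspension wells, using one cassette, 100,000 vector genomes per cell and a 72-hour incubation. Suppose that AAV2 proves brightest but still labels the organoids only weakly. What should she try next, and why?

Her design selects the best of a few preselected options. Such a ranking says nothing about candidates left out, yet it encourages the belief that the choice is settled and that any remaining weakness lies elsewhere.

Having crowned AAV2, she would probably blame tissue depth or dose, and spend organoids and vector optimising an inefficient capsid. Depth cannot be the whole explanation, since AAV2 also labels renal epithelial monolayers poorly.

She should test the missing serotype, AAV6. Although the evidence is slender and the suggested receptor explanation is untested, it gives fluorescence nearly throughout kidney organoids. She should compare it directly with AAV2, keeping the cassette, the 100,000 genomes per cell and the 72 hours unchanged. Flow cytometry against an untransduced control will give the fraction labelled, and sections will reveal whether the core is reached. Changes to size or dose should wait until then.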